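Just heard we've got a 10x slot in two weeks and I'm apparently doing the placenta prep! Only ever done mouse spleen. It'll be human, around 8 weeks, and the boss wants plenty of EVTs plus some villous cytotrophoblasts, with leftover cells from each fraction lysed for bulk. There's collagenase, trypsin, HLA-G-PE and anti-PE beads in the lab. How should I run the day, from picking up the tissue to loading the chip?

I'd do a sequential trypsin and collagenase digest, enrich with HLA-G, then mix the fractions for loading. Allow six hours and rehearse once. Get DNase I, Percoll and magnetic columns now, and check your antibody recognises native surface HLA-G, as MEM-G/9 does.

Collect the tissue in cold medium and start promptly. Wash off blood, remove decidua and scrape villi from the chorionic membrane, keeping the tips, where the EVT columns are. Digest in 0.2% trypsin with EDTA and DNase for about 10 minutes at 37°C, quench with serum and strain at 100 µm. Give the remainder 10 to 20 minutes in 1 mg/ml collagenase with 0.1 mg/ml DNase. Pool, wash and spin over 25%/60% Percoll at 1,200 g for 20 minutes, brake off. Collect and wash the interface.

Fc-block, stain with HLA-G-PE for 20 minutes at 4°C, wash, add beads for 15 minutes, wash and select. The flow-through contains cytotrophoblasts alongside stromal and immune cells, so enrich with EGFR or CD49f if you want cytotrophoblast bulk.

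Wash two or three times at 200 to 300 g, and inspect with a nuclear stain. Large, multinucleated syncytial fragments stain weakly for HLA-G and can accompany the smaller EVTs, possibly even through a second column. Clustering can separate them in the 10x data, but in bulk they inflate syncytial transcripts, so remove them from that portion with a micropipette under a microscope. If they're plentiful at rehearsal, trial a strainer of around 20 µm, checking for remaining fragments and EVT loss. Book the sorter as a backup, for live singlets gated on size and DNA content with a 100 µm nozzle.

Mix roughly 70:30 EVTs to flow-through, strain at 40 µm (smaller fragments will still pass) and resuspend at about 1,000 cells/µl in EDTA-free PBS with 0.04% BSA. Count with AO/PI, aim for over 85% viability, and load within 30 minutes, targeting 8,000 to 10,000 cells. Keep the leftovers on ice, clear the EVT fraction of fragments, then wash and lyse straight away. Freeze at −80°C, and check CGB and CYP19A1 against unselected digest before sequencing them.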